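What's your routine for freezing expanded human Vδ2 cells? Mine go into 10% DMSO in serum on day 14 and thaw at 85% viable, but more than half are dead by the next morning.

Your freezing medium is fine. That pattern usually means delayed apoptosis, which a count at thaw misses, and my first suspect is cytokine withdrawal, because day 14 Vδ2 cells depend heavily on IL-2. Next would be an overgrown culture at harvest, then DMSO exposure or warming in storage.

I'd feed with fresh medium and IL-2 the day before freezing, keeping the culture around 1 million cells/ml. Resuspend at 10 to 20 million/ml in cold 90% serum with 10% DMSO, and get the vials into a controlled cooling container at −80°C within ten minutes. Move them to liquid nitrogen the next day, since recovery declines at −80°C. If growth has stalled by day 14, freeze on days 10 to 12 instead.

Thaw at 37°C until a sliver of ice remains, dilute tenfold by gradually adding warm medium, and spin at 300 g for eight minutes. Rest the cells at about 2 million/ml in their original growth medium with IL-2 at your expansion dose, typically 100 to 300 IU/ml, plus 10 ng/ml IL-15. A brief DNase I treatment helps if they clump. Hold off restimulating or sorting for 24 to 48 hours, as freshly thawed cells tolerate both poorly.

The quickest test is to split one vial between your current conditions, fresh IL-2, and IL-2 plus IL-15, then count absolute live cells the next morning with annexin V and a viability dye. If cytokines rescue them, your existing stocks are usable. If all three do badly, compare an earlier harvest with day 14 on your next expansion, freezing each in your mix and in CryoStor CS10. Poor overnight survival of ordinary PBMCs frozen and stored alongside would point to handling or storage.

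Even good batches can lose 20 to 30% overnight, so bank about twice what you need. For a donor whose cells never recover well, freeze the starting PBMCs and expand fresh for each experiment.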